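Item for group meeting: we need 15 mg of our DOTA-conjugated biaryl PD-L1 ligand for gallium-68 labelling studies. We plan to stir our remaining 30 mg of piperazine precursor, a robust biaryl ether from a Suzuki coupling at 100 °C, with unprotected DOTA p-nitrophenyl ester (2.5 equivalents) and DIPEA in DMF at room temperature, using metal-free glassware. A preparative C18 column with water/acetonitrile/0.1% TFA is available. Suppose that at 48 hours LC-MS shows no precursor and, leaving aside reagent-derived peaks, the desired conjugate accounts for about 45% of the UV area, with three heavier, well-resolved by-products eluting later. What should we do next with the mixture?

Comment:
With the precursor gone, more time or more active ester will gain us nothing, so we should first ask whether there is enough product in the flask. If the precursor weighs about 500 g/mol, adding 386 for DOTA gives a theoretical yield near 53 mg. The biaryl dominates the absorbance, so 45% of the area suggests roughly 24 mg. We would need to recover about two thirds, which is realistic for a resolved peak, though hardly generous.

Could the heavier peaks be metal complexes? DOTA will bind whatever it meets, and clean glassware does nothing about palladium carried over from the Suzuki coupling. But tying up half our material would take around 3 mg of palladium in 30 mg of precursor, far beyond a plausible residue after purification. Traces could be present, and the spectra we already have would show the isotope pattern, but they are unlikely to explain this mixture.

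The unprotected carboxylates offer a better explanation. There are three of them and three heavier peaks, so what might they be carrying? Extra ligands would be held as amides, beyond selective rescue. But the flask is also rich in p-nitrophenyl groups, and one, two or three of those attached as esters would likewise give heavier, greasier products. Such esters should cleave far more easily than our amide. The spectra we already have can distinguish the two, since each nitrophenyl adds 121.

Which forms, and how readily it reverts, is something only experiment can tell us. Limited evidence suggests that nitrophenyl adducts can accompany the conjugate, for reasons not established, and that about three hours at 70 °C converts them into product. Purifying now risks discarding much of our last precursor.

We will therefore confirm the 121 spacing, then stir the mixture at 70 °C for three hours while it is still basic, which our scaffold should tolerate. Once LC-MS shows that the later peaks have collapsed into the product, we will remove the DMF, run the C18 column and lyophilise.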